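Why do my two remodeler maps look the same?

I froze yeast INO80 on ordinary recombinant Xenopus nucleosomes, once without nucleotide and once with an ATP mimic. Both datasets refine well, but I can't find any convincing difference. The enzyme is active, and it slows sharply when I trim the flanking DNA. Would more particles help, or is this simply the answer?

Look-alike maps arise when yeast INO80 sits on frog histones, which probably hold it in a resting state. It still reads flank length, but slides at roughly a forty-fifth of its speed on yeast nucleosomes and shows little structural response to the mimic. Extra particles are unlikely to fix that. Switch H2A, H2B and H3 together to the yeast proteins, leaving H4 as it is. Verify faster sliding side by side on identical DNA, then freeze both conditions again and look for closed ATPase lobes and further unwrapping.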